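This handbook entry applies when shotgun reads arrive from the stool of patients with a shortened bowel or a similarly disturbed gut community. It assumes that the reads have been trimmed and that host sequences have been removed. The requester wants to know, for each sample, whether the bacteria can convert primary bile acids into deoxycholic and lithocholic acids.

1. Search diverse Bai references, including uncultured Oscillospiraceae, because narrow sets miss carriers. Simply lowering cutoffs can admit baiE-like genes from outside complete operons.
2. Decide on baiE. Count baiG and baiI as support only, because producers can lack either.
3. Never substitute baiA, baiB, baiCD, baiF and baiH, even together. All five can appear in stool nearly devoid of secondary bile acids, probably through homologs.
4. Measure bile acids in a subset, because this rule has not been independently validated.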